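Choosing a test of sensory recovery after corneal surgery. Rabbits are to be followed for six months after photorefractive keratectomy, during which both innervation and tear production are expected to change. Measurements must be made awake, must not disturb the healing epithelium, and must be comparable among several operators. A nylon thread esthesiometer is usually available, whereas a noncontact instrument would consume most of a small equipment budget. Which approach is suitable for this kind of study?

The nylon thread (Cochet-Bonnet) esthesiometer is suitable, provided testing starts after the epithelium has closed. It is well established in awake rabbits and can follow recovery over months. Air puffs act partly through evaporative cooling, so changing tear production could confound the more expensive instrument.

1. Habituate the rabbits and take two baselines. Test at one week if fluorescein confirmed closure the previous day, then at two and four weeks, and monthly.
2. Touch the central cornea perpendicularly until the thread just bends. Start at 60 mm and shorten in 5 mm steps, recording the longest length that gives blinks on three of five touches.
3. Train operators on the same animals until they agree within about one step, and mask them to treatment. Include approaches without contact to catch visually triggered blinks.
4. Measure tears afterward, since Schirmer strips and drops alter responses.
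5. Check thread force on a balance regularly and log humidity, which changes its stiffness.

Rabbits have fairly insensitive corneas, so record failure to respond at the shortest length as beyond the measurable range. A noncontact instrument is better if you need readings before closure, must avoid all contact, or are studying cold sensation. In those cases, try borrowing one first.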